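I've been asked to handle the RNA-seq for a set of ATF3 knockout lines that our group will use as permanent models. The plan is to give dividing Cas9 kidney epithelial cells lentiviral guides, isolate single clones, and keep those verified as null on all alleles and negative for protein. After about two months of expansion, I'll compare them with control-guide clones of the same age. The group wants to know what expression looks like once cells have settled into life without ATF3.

Two months makes me pause, because I know a knockout's expression response can be brief. With Gata3 guides in pools of mouse Hoxb8-FL progenitors, it is plain on days 3–5 and has vanished by day 7. Not every lab gets the same result, so if I were looking for targets in a pool, I'd collect on day 4 and test a later day against it.

Does that bear on this job? These will be verified null clones, so there are no ATF3-positive neighbours to outgrow them. They might adapt to the loss, but the settled state is exactly what I've been asked to describe. An early response that had died away wouldn't belong in that description, and I couldn't grow and verify a clone in four days anyway.

I'll describe the results as long-term differences between null and control lines, without presenting them as a full list of ATF3 targets. The schedule stands: expand, verify, and collect RNA at two months from several independent clones at matched density.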